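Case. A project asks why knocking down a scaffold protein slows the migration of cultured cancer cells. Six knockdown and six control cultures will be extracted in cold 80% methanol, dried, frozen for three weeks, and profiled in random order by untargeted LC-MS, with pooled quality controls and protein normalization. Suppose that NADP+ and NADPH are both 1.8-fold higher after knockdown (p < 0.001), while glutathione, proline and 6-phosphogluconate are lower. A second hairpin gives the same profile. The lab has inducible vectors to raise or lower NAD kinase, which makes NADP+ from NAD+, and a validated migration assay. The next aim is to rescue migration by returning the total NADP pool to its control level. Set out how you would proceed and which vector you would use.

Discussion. Lowering NAD kinase is the obvious choice, provided that more NADP in the extract means more NADP in the cells. That has not been measured, and the other metabolites give reason to ask. Making 6-phosphogluconate requires NADP+, while proline synthesis and glutathione recycling use NADPH. All three are lower, as might be expected from a shortage.

Instrument drift is unlikely with randomization and pooled controls, and the second hairpin argues against an off-target effect. A normalization error would move the metabolites together. Simple oxidation of NADPH during storage would raise one form at the expense of the other, whereas both rose.

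Unequal recovery survives these tests. Much cellular NADP is protein-bound, and cold methanol may carry some into the pellet or leave degrading enzymes incompletely inactivated. Drying and storage allow further loss. If knockdown reduced a major binding protein or degrading activity, both forms could be recovered more efficiently from an unchanged or even smaller pool. A second hairpin would reproduce this, and pooled controls would not detect it. Lowering NAD kinase could then deepen a deficiency.

Against that, the artefact would have to be large, and slower growth or a compensatory response to stress could explain the lower metabolites alongside a real rise. A real rise remains somewhat more likely, but the evidence is too uncertain to set the direction of a rescue.

The work should therefore begin with fresh control and knockdown cultures, using strongly denaturing acid and alkaline extractions for NADP+ and NADPH respectively, followed by an immediate enzymatic cycling assay with standards spiked at lysis. This assay is needed for titrating the rescue anyway.

If the total is confirmed high, use the lowering vector. If it is low, use the raising vector, and if it is unchanged, drop this rescue. Titrate induction until the freshly measured pool matches control, then test migration alongside equally induced control cells, so that a general effect of NAD kinase is not mistaken for rescue.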